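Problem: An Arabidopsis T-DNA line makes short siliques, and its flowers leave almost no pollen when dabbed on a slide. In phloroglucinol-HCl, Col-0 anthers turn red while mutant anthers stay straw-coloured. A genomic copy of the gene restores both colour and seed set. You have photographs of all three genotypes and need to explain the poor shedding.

Action: Find out whether the anthers open and what they contain before writing even "likely impairs dehiscence". Phloroglucinol mainly detects coniferaldehyde residues, so a nearly unstained anther can be lignified and open on time, yet shed little because its pollen has aborted. Rescue ties both traits to the gene without showing that one causes the other.

Compare at least three plants per genotype.

1. Section stages 11 to 13 and stain with toluidine blue. The septum should be open at stage 12 and the stomium at stage 13.
2. Alexander-stain intact anthers. Grains with cytoplasm are purple, and aborted grains are green and collapsed.
3. Image cleared anthers at fixed confocal settings, exciting at 405 nm and collecting at 420–530 nm. Retained endothecium fluorescence suggests altered lignin composition, while its loss supports reduced deposition.

Diagnose failed dehiscence only if anthers stay shut or open late with pollen inside. If they open normally around collapsed grains, diagnose pollen abortion and describe the staining as a separate finding.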